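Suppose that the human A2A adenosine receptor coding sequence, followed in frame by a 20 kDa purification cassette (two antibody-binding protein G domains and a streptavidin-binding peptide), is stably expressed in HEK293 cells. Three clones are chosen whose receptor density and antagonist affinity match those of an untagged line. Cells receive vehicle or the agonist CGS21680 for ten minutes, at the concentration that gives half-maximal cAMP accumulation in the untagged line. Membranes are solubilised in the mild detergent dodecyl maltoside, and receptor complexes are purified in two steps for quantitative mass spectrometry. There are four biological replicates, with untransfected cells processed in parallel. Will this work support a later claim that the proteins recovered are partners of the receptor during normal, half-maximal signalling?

The cassette sits on the receptor's cytoplasmic C terminus, a tail of about 120 residues that binds several regulatory proteins. At 20 kDa, the addition outweighs the roughly 13 kDa tail and spans several nanometres, enough to reach the surface where Gs docks. The flexible tail may accommodate it, but matching density and antagonist affinity cannot show that. Those measurements establish an intact extracellular binding pocket, which a poorly coupled receptor also has.

The dose comes from the untagged line, and cAMP potency depends on coupling efficiency as well as binding. For a simple saturating response, a threefold loss of potency turns the intended 50% response into 25%, and a tenfold loss gives 9%. A threefold gain gives 75%. Modest tag effects would therefore change the state being sampled, and all three clones would share the bias, however well the four replicates agreed.

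Background binding is less troubling. Two purification steps that each remove 99% of unrelated protein give about ten-thousandfold depletion, and untransfected cells identify most of what remains. Dissociation is substantial, since a complex with a one-minute half-life cannot survive hours in detergent, but this shortens the list without invalidating the proteins retained.

The origin of those proteins matters more. Solubilised membranes include endoplasmic reticulum, where immature receptors bind chaperones. If a tenth of receptors were immature and each held a chaperone, they would outweigh a signalling partner retained on 1% of receptors tenfold. The vehicle samples can address this, because such associations should change little in ten minutes.

As it stands, the work will not support the claim, chiefly because normal signalling by the tagged receptor is untested. That gap is certain, although actual impairment is only a plausible risk. Before purification, compare full CGS21680 cAMP curves in each clone with the untagged line, and proceed with clones matching in potency and maximum. Then reserve the description of signalling partners for proteins whose recovery changes with agonist.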